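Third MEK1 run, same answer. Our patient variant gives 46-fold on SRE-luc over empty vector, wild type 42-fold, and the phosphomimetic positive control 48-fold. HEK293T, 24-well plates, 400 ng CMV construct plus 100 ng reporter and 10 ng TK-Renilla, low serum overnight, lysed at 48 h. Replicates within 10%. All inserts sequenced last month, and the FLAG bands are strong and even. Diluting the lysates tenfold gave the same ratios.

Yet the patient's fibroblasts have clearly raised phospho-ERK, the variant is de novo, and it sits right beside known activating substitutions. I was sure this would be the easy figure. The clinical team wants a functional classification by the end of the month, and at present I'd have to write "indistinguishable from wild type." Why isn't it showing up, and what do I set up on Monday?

Your assay is almost certainly saturated inside the cells. Wild-type MEK1 should sit far below the phosphomimetic, so 42-fold against 48-fold means there is no room to detect activation. With 400 ng of a CMV construct and 48 hours to accumulate, even wild type can catch up and drive the reporter to its ceiling. Diluting the lysate only rules out saturation of the detection step.

On Monday, titrate wild type, variant and phosphomimetic at 0, 1, 3, 10, 30 and 100 ng, making each up to 400 ng with empty vector. Keep the reporter and Renilla unchanged, and use serial DNA dilutions so the small amounts are accurate. Switch to 0.5% serum or less overnight and lyse at about 24 hours. Include a known activating patient variant, such as Y130C, if you have one.

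Also transfect a 100 ng set and empty vector in low serum, and lyse about 9 hours later to catch the response while it is still rising. The best time for MEK1 may differ, so move later if signals are near baseline.

Choose the dose and time using the controls, looking for wild type just clear of baseline and the phosphomimetic ideally at least fivefold higher. An activating variant should rise at lower doses than wild type, though it may fall well short of the phosphomimetic. Blot parallel wells for FLAG, phospho-ERK and total ERK, then repeat the best two conditions in three independent transfections.

If wild type stays high at the lowest doses, resequence the actual prep in use to exclude a mix-up. If the controls separate but the variant doesn't, measure phospho-ERK at 0, 5, 15, 30 and 60 minutes after EGF, since some variants mainly enhance or prolong stimulated signaling. That blot is also your fallback for the deadline.

Please don't report "indistinguishable from wild type" from these runs. They are uninformative because the controls didn't separate, and that wording could be taken as benign evidence. Ask the clinical team now which benign and pathogenic controls they need, so you have time to make them.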